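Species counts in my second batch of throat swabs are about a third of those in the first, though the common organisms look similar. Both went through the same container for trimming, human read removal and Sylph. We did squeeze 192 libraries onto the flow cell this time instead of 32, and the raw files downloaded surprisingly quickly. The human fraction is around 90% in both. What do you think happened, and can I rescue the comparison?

The second batch was almost certainly sequenced too shallowly to see the rarer species. Six times as many libraries on the same type of flow cell gives each about a sixth of the reads, and only a tenth of those are non-human. Common organisms still clear Sylph's detection threshold while the rare ones drop out.

To confirm it, tabulate raw and post-filter read pairs for each sample, and compare the raw totals with the facility's report and checksums. That also catches incomplete downloads or unmerged lanes, which would be the easiest fix. A large undetermined fraction would suggest an index problem that repeating the demultiplexing may solve. Then subsample about ten first-batch samples to the second batch's median non-human depth with seqtk, using the same seed for both mates, and rerun Sylph with the same database. If richness falls to about a third, depth explains it.

You can rescue the comparison by subsampling both batches to a common non-human read count and profiling again. Do this on the FASTQs, since rescaling the abundance table cannot equalise detection. Try a few depths and choose one that keeps roughly 90% of the second batch, checking that the excluded samples aren't mostly from one study group. Report richness at that depth, favour Bray-Curtis over Jaccard, restrict differential abundance tests to species regularly detected in both batches, and include batch in your models.

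If a gap remains at matched depth, compare duplication rates, insert sizes and blanks. Low-complexity libraries in batch two would need remaking, while reagent contaminants inflating batch one would need filtering out.

If rare species matter to your question, resequence the existing libraries and merge the reads. Matching the original depth for all 192 would take about five more flow cells, so a chosen subset may be better value. Rebalance the pool using this run's counts and include a few first-batch libraries, especially if batch coincides with your study groups, because statistics alone cannot separate those effects.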